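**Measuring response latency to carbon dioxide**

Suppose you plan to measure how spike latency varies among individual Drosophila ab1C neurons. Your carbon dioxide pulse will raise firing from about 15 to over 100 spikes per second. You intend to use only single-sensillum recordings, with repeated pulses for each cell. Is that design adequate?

Electrodes can miss near-threshold responses, so claims of silence need terminal imaging or a postsynaptic readout. Here firing far exceeds baseline, and electrodes are the right tool for timing individual cells.

1. Measure when the gas arrives, because tubing delays inflate latency.
2. Sort the ab1C spikes, because other neurons share the sensillum.
3. Apply one predefined onset criterion, so that cells are comparable.
4. Report each cell's median latency and spread, to distinguish cell differences from trial variation.

The design is adequate, so proceed with the recordings.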